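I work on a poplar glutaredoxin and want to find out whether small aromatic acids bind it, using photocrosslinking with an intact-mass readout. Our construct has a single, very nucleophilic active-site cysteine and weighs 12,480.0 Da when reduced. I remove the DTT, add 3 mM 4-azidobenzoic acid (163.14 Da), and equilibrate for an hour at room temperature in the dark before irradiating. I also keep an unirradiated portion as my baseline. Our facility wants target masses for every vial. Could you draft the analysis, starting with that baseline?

Treat the unirradiated vial as a possible reaction mixture. A reactive cysteine can attack a millimolar aryl azide during your equilibration hour, without light or a catalyst, expelling nitrogen and forming a sulfenamide. That product has the same mass as the usual photocrosslink, so you could mistake thiol chemistry for evidence of binding.

1. Give the facility three targets for both dark and irradiated vials. Unchanged protein is 12,480.0 Da, though it need not predominate. The adduct adds 163.14 − 28.01 = 135.13 Da, giving 12,615.1 Da. Loss of sulfur subtracts 32.06 Da, giving 12,447.9 Da. A covalent product retaining the full 163.14 Da is not expected.

2. Request deconvolution from about 12,350 Da upward. Ask for enough mass accuracy to separate the sulfur-loss assignment from dehydroalanine, which is 34.08 Da below the parent at 12,445.9 Da.

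3. Submit two more dark samples. One gets vehicle only. In the other, alkylate the cysteine and desalt before adding azide, then measure shifts from the alkylated mass. Products that depend on the thiol should be absent from both.

4. Have the dark sample reacquired with milder source settings. The origin of the lighter species is uncertain, but if it declines while the adduct grows, the adduct is probably breaking down during measurement. In that case, the 12,615.1 Da signal alone underestimates your background.

5. Sample the dark incubation at 3 mM over time, for example at 0, 10, 30 and 60 minutes. Support for these products comes from one exceptionally reactive cysteine with an azidocoumarin, so only your own measurements can show how much forms here.

6. Credit light only with modification beyond that in a dark sample of the same age. If you need a control for the aromatic acid itself, use 4-aminobenzoic acid, which has no azide to react.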